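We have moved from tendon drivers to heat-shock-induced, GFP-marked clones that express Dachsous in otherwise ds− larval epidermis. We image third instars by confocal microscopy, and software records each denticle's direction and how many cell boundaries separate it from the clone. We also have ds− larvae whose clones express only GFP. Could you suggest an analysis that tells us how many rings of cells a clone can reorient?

First make the same Dachsous-expressing clones in ft− larvae, together with GFP-only clones in ft− larvae as their baseline. Dachsous cannot signal without Fat, so this pair reveals how much the surrounding cells change for other reasons. Distant cells can shift without signalling, and your present comparison would add those rings to the range. The second GFP-only group matters because the two mutants have different polarity patterns to begin with.

Keep the construct, heat shock and imaging settings constant. For each ring, calculate (denticles pointing toward the clone − those pointing away)/all denticles, including sideways ones. Compare matching rows and sides of clones, omit cells between two sources, and average within each larva.

Next, take Dachsous minus GFP-only within each mutant, and subtract the ft− answer from the ds− answer. Your range ends at the outermost ring whose confidence interval lies above zero, provided every ring inside it responds too.

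Verify that ft− cells touching clones are not clearly reoriented. When you report the range, state that it assumes similar nonspecific effects in both backgrounds.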